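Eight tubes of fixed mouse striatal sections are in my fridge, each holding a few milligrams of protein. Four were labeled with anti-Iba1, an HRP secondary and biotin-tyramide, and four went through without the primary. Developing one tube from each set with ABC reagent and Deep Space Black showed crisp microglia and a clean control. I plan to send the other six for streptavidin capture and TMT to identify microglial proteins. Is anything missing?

The two developed tubes are missing. Their avidin and precipitate need not prevent enrichment, and leaving them behind inflates standard errors by roughly 15%. Add 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate to all eight, sonicate, and heat for an hour at 99 °C, which probably frees the biotin from avidin. Capture at 2% SDS and use one channel per tube. Experience with this is still narrow, so check that each developed sample matches its set in unnormalized signal and clustering. Reconsider inclusion only for a consistent departure beyond normal scatter.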